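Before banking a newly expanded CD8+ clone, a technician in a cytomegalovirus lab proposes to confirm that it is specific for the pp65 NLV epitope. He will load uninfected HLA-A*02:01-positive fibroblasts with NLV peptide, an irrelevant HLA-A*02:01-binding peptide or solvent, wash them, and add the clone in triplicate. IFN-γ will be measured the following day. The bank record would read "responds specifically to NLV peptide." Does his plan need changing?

The plan is sound as written. With pp65 clones, the usual worry is assuming that recognition of one virus strain predicts recognition of another. HLA-A*02:01-restricted cells that react to AD169 can stay at baseline when they are introduced two days after fibroblasts receive TB40-BAC4. Since labs' findings on this diverge, work on infected targets calls for a local pilot with the intended strain, dose, schedule and T cells.

His fibroblasts, however, contain no virus. The peptide is supplied from outside and binds HLA molecules directly, so neither the amount of pp65 a strain delivers nor any viral evasion gene can influence the reading. The proposed record also claims only what the assay measures. Adding infected targets would spend cells on a different question.

His controls are the right ones. Solvent wells reveal any reaction to the fibroblasts themselves, and the irrelevant peptide shows whether the response depends on NLV in particular. He should run the triplicates and bank the clone under that description if the NLV wells stand clearly above both controls.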